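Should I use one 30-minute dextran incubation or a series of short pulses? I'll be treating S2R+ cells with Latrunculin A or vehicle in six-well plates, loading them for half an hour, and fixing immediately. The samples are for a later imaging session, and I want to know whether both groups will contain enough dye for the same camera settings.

Best answer. Comparing end-point contents often raises a flag, since reduced outflow can disguise reduced inflow. That applies to these very cells. They expel around 40% of their dextran in five minutes, and Latrunculin A hinders both expulsion and uptake. Anyone studying entry would need a one-minute pulse and a separate efflux measurement, or could miss a drop of over half.

Your camera, however, only sees the dye present at fixation, whatever balance put it there. Net accumulation is exactly your question. Use the single 30-minute incubation, wash and fix as you will for the real samples, and check that both groups lie above background and below saturation.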